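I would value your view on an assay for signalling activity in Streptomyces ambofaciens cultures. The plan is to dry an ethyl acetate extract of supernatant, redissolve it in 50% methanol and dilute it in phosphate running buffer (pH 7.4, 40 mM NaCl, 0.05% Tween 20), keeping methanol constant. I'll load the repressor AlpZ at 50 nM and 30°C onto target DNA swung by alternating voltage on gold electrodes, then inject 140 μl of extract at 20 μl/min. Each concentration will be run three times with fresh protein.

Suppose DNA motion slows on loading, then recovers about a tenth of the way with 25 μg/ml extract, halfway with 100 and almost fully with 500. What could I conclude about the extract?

Faster DNA motion indicates less drag, as expected when AlpZ leaves. Each injection lasts seven minutes, so some protein could dissociate spontaneously or in response to methanol. However, time and methanol are the same at every dose, and recovery at 25 μg/ml is only about a tenth. These background effects can therefore account for about that much at most, and cannot explain the rise to nearly complete recovery.

A crude extract could also alter the readout directly, through coloured compounds affecting fluorescence or substances binding the DNA or gold. Such effects would have to mimic a graded return to approximately the bare-DNA speed. That is less likely than protein release, particularly with a measurement based on motion, and injecting extract over protein-free DNA would check it.

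The remaining question is why AlpZ leaves. A signalling ligand binding the repressor is a natural explanation, but at hundreds of micrograms per millilitre, fatty acids or DNA-binding metabolites could contribute. An uninoculated-medium extract and an unrelated repressor on its own operator would test that specificity.

The supported conclusion is that the extract contains ethyl acetate-extractable activity that releases AlpZ from its target DNA in a dose-dependent manner, with half recovery at roughly 100 μg/ml under these conditions. This is consistent with an AlpZ-binding signalling molecule and provides a usable assay for fractionation. The value describes the potency of the mixture over a seven-minute exposure, and does not give the ligand's identity, concentration or binding constant.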